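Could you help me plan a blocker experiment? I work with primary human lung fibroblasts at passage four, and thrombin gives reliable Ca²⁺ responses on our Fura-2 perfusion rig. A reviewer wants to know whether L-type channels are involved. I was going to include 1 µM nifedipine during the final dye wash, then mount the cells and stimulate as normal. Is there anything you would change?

Yes, deliver nifedipine on the rig while imaging. It may trigger a calcium rise in these cells, distorting the baseline or emptying stores so that thrombin merely appears inhibited. Support for this is limited, so test your cultures.

Start with depolarisation, exchanging 50 mM NaCl for KCl. No entry in thrombin-responsive cells argues against L-type involvement. If entry occurs, record fresh coverslips for two minutes, then continuously through five to ten minutes of shielded nifedipine or vehicle. Proceed to thrombin only if calcium stays steady. Otherwise, switch to a structurally different blocker and check its wash-in too.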